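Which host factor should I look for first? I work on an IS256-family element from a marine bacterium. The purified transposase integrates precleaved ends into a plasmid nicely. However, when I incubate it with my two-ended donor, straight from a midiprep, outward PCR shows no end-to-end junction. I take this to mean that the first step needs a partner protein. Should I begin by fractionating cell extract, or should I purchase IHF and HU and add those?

Hold off on both, because your blank PCR does not yet show that anything is missing. Midiprep DNA is largely supercoiled. A transposase of this family can work well on a supercoiled target while needing linear donor to make detectable Figure-eight junctions. You could end up purifying a nuclease from your extract simply because it opens the plasmid.

Digest the donor at a single backbone site that leaves both ends and their flanking DNA untouched. Clean it up, and then add transposase. Digesting only before the PCR will not help if the ends were never joined. Alongside this main reaction, run the same amount of supercoiled donor, a one-ended linear donor and a no-protein tube. Cut the supercoiled sample once the reaction is stopped, amplify everything, and sequence clones from any band.

If linear donor gives real junctions, your enzyme can do this step unaided in vitro, although cells may differ. The topology effect has only been shown for one enzyme, so if both forms stay blank through a time course, a partner remains possible.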